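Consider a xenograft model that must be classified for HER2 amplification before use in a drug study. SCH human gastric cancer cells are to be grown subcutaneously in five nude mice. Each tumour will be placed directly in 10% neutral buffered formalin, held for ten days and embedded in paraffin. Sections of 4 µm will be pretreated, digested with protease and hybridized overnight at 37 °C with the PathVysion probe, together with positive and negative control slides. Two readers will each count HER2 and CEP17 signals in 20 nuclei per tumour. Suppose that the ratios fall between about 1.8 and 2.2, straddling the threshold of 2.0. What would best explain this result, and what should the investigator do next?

Ten days in formalin exceeds the recommended 6 to 72 hours, so cross-linking could weaken hybridization. To disguise strong amplification, however, it would have to remove half or more of the HER2 spots while sparing CEP17. The repetitive centromeric target is somewhat more robust, but buffering limits DNA damage, protease restores access, and a dimmer spot still counts as one. Loss on that scale should produce faint, patchy or unscorable nuclei rather than five closely agreeing ratios. Separately fixed controls cannot exclude it, but crisp signals in the tumours would make it unlikely.

Counting error is more relevant. With only 20 nuclei, uncertainty of roughly 0.2 in the ratio is ordinary and covers the whole spread. Since all five tumours come from one line, they need not differ biologically.

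The best explanation is that SCH has a true ratio near 2, reflecting borderline or low-level HER2 gain, with sampling scatter across the cutoff. The investigator should count another 20 to 40 tumour nuclei per specimen and report the pooled ratio with mean HER2 copies per cell. HER2 immunohistochemistry should follow, preferably on tissue fixed for about 24 hours because protein staining can fade with prolonged fixation. If the ratio remains near 2, the model should be described as borderline.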